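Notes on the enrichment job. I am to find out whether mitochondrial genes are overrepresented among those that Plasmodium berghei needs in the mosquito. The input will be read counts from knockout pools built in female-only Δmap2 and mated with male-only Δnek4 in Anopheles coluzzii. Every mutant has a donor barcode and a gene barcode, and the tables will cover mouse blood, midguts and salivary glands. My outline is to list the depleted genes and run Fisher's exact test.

The test can only be as good as my list, so I need to examine the donor first. In exactly this cross and mosquito, the Δmap2 barcode sinks below its expected half of the reads and swings widely in oocysts and sporozoites. It stays steady in blood, so tidy input samples won't reassure me.

For every replicate and stage, I will calculate donor reads divided by all barcode reads. Two barcodes per mutant should give about 0.5. Low or scattered mosquito values will make my hits provisional until individual knockouts confirm them. Whether the drop actually skews results for single genes is unsettled, so I have no basis for simply rescaling the counts.

Any repeat pools should be built in Δhap2, which gives a working screen, with the same fraction checked in a small mosquito pilot before expansion. I also mustn't label unchanged genes dispensable, since the male's intact copy can rescue a knockout after fertilization, even with Δhap2.

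I will plot the donor fractions first and, if they are abnormal, hold the enrichment claim until the hits behind it are confirmed.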